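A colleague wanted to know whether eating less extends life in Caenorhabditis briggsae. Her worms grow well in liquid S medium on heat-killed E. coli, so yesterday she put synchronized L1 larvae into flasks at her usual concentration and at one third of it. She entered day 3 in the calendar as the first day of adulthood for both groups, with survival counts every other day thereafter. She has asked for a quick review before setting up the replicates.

Cutting a ration that works and keeping the usual calendar assumes that the larvae have food to spare, and on heat-killed bacteria they may have almost none. In C. elegans, even halving such food can cause arrest in the dauer larval stage, although live bacteria may tolerate roughly thirtyfold dilution. That evidence is thin, and the threshold for C. briggsae needs its own check. Her diluted flasks could yield no adults, or an unrepresentative handful.

For the replicates, she should rear everyone at the usual concentration, wash the young adults, and only then divide them between the two diets.

If she needs restriction from hatching, she should first try this food batch at 200, 100, 75, 50, 33 and 25 percent, at constant worm density and alongside matched live-food cultures. She should count adults daily for a week and test a sample of any thin, dark, non-pumping larvae in 1 percent SDS, which dauers survive. Only rations on which nearly all mature are usable. Yesterday's flasks also need inspecting for adults before any survival count.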